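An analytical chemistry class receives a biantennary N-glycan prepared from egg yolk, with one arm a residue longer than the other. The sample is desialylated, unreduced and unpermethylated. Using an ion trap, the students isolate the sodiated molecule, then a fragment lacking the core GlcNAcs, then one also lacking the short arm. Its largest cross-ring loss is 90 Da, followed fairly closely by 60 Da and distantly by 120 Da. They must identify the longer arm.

**1. Does the leading peak establish a 1→3 linkage?**

No. That requires a 90 Da loss at least five times each of the other two.

**2. Must the sample then be mixed?**

No. Detaching the 3-arm last changes a pure 1→6 signature from about 5:3.5:1 to about 4:6:1 for 60:90:120. A longer 6-arm fits.

**3. How can the class check?**

They should restart from the whole glycan, detach the short arm before the core, and expect 5:3.5:1. Because the reference values come from just one trap, they should also test a known isomer on theirs.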